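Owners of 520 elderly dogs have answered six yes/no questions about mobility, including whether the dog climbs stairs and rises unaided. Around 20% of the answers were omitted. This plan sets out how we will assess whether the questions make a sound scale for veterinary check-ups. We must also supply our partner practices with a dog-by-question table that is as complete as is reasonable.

Validation will rest on a Rasch model fitted by marginal maximum likelihood to the owners' actual answers, with scalability H calculated from pairwise tables. We will not substitute the most plausible response for each dog and question. Doing so ties the substitutes rigidly to the remaining answers, a pattern that persists through a new fit. The Q1 test can then condemn a good scale much of the time, even when omissions are haphazard.

For the practices' table, we will estimate mobility θ and question difficulty δ, then generate "yes" randomly with probability 1/(1 + exp(δ − θ)). Like the unfilled analysis, this leaves Q1 much nearer its intended error rate. Only dogs with at least four answers will receive generated values, and the others will retain what was recorded. Published difficulties will come from the unfilled fit, because even random filling distorts their spread.

Complete forms will provide a second test of fit but no estimates, since owners of frailer dogs may skip more. Before removing any question, we will rerun the analysis on model-simulated dogs, with omissions both random and concentrated at low mobility, and compare against the intact simulations.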